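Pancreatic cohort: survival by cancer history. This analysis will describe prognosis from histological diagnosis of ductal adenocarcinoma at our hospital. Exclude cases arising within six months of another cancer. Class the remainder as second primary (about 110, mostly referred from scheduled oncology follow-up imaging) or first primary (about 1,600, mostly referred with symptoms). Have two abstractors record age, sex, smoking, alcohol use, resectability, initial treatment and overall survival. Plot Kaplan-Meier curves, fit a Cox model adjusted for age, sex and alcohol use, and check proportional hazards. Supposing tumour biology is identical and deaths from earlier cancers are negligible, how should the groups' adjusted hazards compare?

The step that does more than its intended job here is the follow-up scan. It is ordered to watch an earlier cancer, but it also finds pancreatic tumours before they cause jaundice, pain or weight loss. That brings histological diagnosis forward, lengthening measured survival even if the date of death is unchanged. It also catches more tumours while they are resectable, which can truly postpone death. Adjusting for age, sex and alcohol removes neither effect, and neither the six-month exclusion nor a satisfactory proportional hazards check addresses them.

This is likely to matter because referral route differs for most of your patients. Median survival after symptomatic presentation is roughly six to twelve months, so even three months of lead time is substantial. As a rough illustration, moving a median from nine to twelve months corresponds to a hazard ratio near 0.75, before any benefit from surgery. With 110 second primaries, most followed to death, you could detect a ratio of about that size.

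Earlier treatment could work in the other direction, since previous chemotherapy, radiation or surgery may limit fitness and treatment options. It would have to compromise a large share of these survivors to cancel the advantage of earlier detection, and nothing you describe suggests that.

I would expect the second primary group to have a lower adjusted hazard, very roughly 0.6–0.8 times that of first primaries, and a higher Kaplan-Meier curve, despite identical biology. That is a valid description of prognosis from diagnosis at your hospital, but it would not show that second primaries are inherently less lethal. Keep the planned model, report resectability and detection route by group, and add a model including resectability, with stage if available. The ratio should move towards one, although lead time within each stage may leave some advantage.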